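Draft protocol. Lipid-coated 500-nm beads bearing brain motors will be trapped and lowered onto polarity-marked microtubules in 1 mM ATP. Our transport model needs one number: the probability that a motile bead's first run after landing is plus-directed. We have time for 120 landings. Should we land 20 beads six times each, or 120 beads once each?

Comments. Mistaking the microtubule's direction is the obvious worry, but the polarity marks settle that.

A single landing does sample each object in just one starting state, and whatever depends on that state goes unexplored. A bead with both kinesin and dynein often pulls only one way, probably because little of its surface reaches the track. Listing its motors would require tumbling and retesting it.

Your model, however, asks only what happens on landing. A plus-directed first run counts the same whether or not dynein sits on the far side, and fresh beads supply fresh orientations. Take the second option.

1. Place each of 120 beads once, allowing about 45 seconds for activity.
2. Record the first run's direction.
3. Report the plus-directed fraction of motile beads, with a binomial interval.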